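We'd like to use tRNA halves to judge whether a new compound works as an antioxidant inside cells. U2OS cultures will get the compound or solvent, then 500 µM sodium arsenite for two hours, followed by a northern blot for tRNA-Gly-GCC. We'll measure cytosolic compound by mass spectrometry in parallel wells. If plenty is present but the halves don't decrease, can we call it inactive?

Poor uptake is the standard objection, and your cytosolic measurement would answer it.

The weaker link is that nothing shows your signal can be lowered by the activity you're seeking. When a challenge bypasses the process under test, effective and ineffective candidates score alike.

Arsenite-induced cleavage can be untouched even by the established antioxidant N-acetylcysteine (NAC). So no, you might be discarding a good compound.

Challenge the cells with 100 µM menadione for two hours instead. It both releases RNases from their inhibitor RNH1 and oxidatively inhibits the tRNA ligase RTCB, giving a strong signal that NAC abolishes. Arsenite achieves only the former, and hydrogen peroxide only the latter, with few halves to show for it.

Labs don't all agree on this, so validate the assay with vehicle, 5 mM NAC, menadione, and menadione plus NAC. Add a non-thiol antioxidant as a second positive control, since NAC can react with menadione, and check whether your compound reacts with it too. Score the compound only after both controls suppress the halves.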